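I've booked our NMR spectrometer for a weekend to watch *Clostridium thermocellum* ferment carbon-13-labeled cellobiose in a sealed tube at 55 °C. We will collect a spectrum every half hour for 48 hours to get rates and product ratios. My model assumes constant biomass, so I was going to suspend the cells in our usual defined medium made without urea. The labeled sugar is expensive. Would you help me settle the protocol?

Change the medium before you spend the label. Without nitrogen, expect fermentation to fade around hour 24 with something like half the substrate remaining, so your second day would mostly record a stall. A need for ammonium among the glycolytic enzymes may be responsible.

Leave urea in and make sulfur scarce: remove sodium sulfate, replace any other bulk sulfate with its chloride, and use one tenth of the normal cysteine, 0.01 g/L. Degas well and avoid sulfide. Start anaerobically washed cells near OD600 0.65. They should double about once, so follow a matched tube by OD and fit only spectra acquired after growth ends.

Quantify glucose and lactate along with cellobiose, ethanol and acetate, using calibrated signals. The sugar actually fermented is the molar fall in cellobiose less half the molar rise in glucose. Use it for yields and rates, and fit successive windows separately, because cells slow markedly at 55 °C.

Experience with this medium is limited. Rehearse with unlabeled sugar, including complete-medium and no-sugar controls, to confirm that substrate and activity persist into day two. Report your product ratios as those of sulfur-limited cells.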